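Dear student,

A hasty reader, seeing no rise in transcripts from a mosquito's resident Wolbachia bacteria after an artificial blood meal, might decide that they ignore blood. But the plasma in such meals is often heated first, and unheated plasma can produce a rise. Heating disables something, possibly the immune proteins called complement, in a meal that still looks like blood.

A preparation can thus lose its most delicate ingredient without anyone noticing. Now to your plan.

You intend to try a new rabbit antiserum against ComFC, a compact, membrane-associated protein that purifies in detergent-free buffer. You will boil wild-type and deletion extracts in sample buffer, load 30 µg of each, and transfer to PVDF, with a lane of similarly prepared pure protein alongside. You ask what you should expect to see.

You too would be judging the original material from a heated version, which reports only what withstands heat. Your extract is the meal, and ComFC is the ingredient at risk. I would not be surprised by two blank extract lanes on a well-loaded membrane, and you might then discard a good antiserum. A blank standard would settle nothing, as it too will have been boiled.

Boiling in SDS can wipe out the ComFC band, however well behaved the protein is in solution. That rests on little evidence, and nobody has established why it happens, so let your first blot decide. Sonicate on ice with protease inhibitors, add reducing Laemmli buffer, and halve every sample, including the standard. Give one half five minutes at 95 °C and the other 10–15 minutes on the bench, then load them promptly side by side. Look for a weak band in unheated wild type that the deletion lacks. If it appears only without heat, keep the antiserum and drop the boiling.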